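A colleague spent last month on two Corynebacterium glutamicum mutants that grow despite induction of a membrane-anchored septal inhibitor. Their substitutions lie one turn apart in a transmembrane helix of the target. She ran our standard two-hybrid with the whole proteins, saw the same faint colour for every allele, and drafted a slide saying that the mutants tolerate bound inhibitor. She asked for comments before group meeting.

The slide could credit the mutants with tolerating an inhibitor that never arrives. Whole-protein colour can stay unchanged after recruitment is lost. She should image fluorescent inhibitor in native-locus mutants and wild type, scoring the share of independently marked rings that contain it and checking that the fusion is intact and similarly abundant. If a stable inhibitor segment localizes alone, she should repeat the two-hybrid with it beside the whole protein. Empty rings and weaker segment binding, with normal cell length without inhibitor, would support impaired recruitment. Tolerance becomes worth pursuing if recruitment persists.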